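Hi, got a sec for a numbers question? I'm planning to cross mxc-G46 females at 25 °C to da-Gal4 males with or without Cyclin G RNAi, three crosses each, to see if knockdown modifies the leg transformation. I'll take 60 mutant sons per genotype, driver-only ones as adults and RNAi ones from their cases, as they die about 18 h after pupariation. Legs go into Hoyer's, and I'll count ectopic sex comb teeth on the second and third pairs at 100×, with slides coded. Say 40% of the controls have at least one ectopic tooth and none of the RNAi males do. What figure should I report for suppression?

Sex comb teeth are modified bristles, and what you count in Hoyer's is their thick, dark cuticular shafts. Those form well into metamorphosis. At 18 h after pupariation at 25 °C, the precursor cells are present and the comb is only beginning to rotate. Shafts grow out from roughly 30 h and darken much later, towards the end of the roughly four-day pupal period.

Your RNAi males therefore die before they can make scorable teeth, whether or not their second and third legs are transformed. You would get zero even if knockdown enhanced the phenotype. Their first legs should show this directly, because the normal combs will be missing too. Coding the slides and scoring 60 males can't correct that difference in stage.

So there is no suppression figure to report, and certainly not 100%. Report 40% penetrance in the controls (24 of 60), and list the RNAi males as unscorable because of early pupal lethality.

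To get a real number, you need knockdown males that reach at least the late pharate stage. Try a lower temperature, a weaker RNAi line, a leg-restricted driver or Gal80ts timing, with controls raised identically, and score only animals with fully formed first-leg combs. If you need to keep this genotype, stain third-instar second and third leg discs for ectopic Scr in both groups, which lets you compare the transformation before the lethal stage.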